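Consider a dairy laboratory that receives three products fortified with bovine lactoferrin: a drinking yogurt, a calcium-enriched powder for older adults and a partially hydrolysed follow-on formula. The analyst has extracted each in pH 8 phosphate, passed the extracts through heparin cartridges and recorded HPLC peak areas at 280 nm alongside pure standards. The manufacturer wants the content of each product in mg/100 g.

A calibration curve accounts only for protein that reaches the instrument. Some may remain with the food or escape the cartridge because multivalent metals inhibit binding. Each product therefore needs its own validation.

Add known amounts spanning the expected content, and begin with two pooled extractions in warm 0.2 M phosphate at pH 8. Subtract the unspiked result from the spiked result, divide by the addition and multiply by 100. Recovery often reaches 90%, although partially hydrolysed formula yields nearly everything in some hands and about half in others, for untested reasons.

Where recovery falls short, prepare pH 6.0 phosphate with four additives. Urea at 2 M loosens matrix interactions while permitting heparin binding, 80 mM NaCl suppresses nonspecific attraction, 4 mM EDTA sequesters metals, and 0.16% Tween 20 probably limits hydrophobic association. Testing them singly can hide their combined benefit, which declines towards pH 8. Consider two or three extractions below 100 mg/100 g.

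Support for this mixture comes from a single laboratory, so verify it with new spikes in every product.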